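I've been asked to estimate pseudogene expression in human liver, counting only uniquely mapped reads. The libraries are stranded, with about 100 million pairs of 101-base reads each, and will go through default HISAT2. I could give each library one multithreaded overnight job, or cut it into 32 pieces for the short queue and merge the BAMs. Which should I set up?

The second route assumes that each record's result is independent of the records processed before it. That fails for any program that learns as it runs, because each copy knows only what its own share has taught it.

HISAT2 is such a program: it reuses splice sites from earlier reads. My instinct says that fewer known junctions should mean more ambiguity, but the effect runs the other way, probably because learned junctions mostly reveal extra placements. With 32 pieces I should expect about 2% more unique reads and a tenth fewer secondary alignments. Some reads that would have been multimapped will pass my filter, and I could credit a pseudogene with reads that fit its parent equally well.

So I'll take the overnight job, since the extra uniqueness from chunking is no evidence of accuracy. If the queue forces a split, I'll use a few multithreaded processes, the same number for every library. I'll also align one library both ways and calculate 100 × (merged − unsplit) / unsplit for unique reads and secondary alignments, because the overall alignment rate will hide the change.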